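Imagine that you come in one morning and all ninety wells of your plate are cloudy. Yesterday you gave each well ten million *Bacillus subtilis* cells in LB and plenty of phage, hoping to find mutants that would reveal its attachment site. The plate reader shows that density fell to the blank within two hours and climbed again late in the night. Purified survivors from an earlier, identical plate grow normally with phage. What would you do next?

You may remember that growth in every well can mean the medium is wrong. That happens when sensitive cells make too little accessible receptor, escape killing and bury the mutants. You then have to find conditions that clear the parent and hold to them.

But look at our trace. The density fell to the blank, and the cells that came back are resistant. Selection in LB is working. We simply added so many cells that every well received a mutant.

So keep LB and lower the inoculum. Try ten thousand to a hundred thousand cells per well, and adjust until between twenty and eighty wells stay clear. If K wells are clear and each received N cells, your mutant frequency is −ln(K/90)/N. Streak independent survivors three times, retest them, and sequence them with the parent. Then test adsorption and complementation, still in LB.

Remember that the evidence about media is slim, and laboratories have had mixed results. Check each new phage by watching whether it clears its parent culture.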